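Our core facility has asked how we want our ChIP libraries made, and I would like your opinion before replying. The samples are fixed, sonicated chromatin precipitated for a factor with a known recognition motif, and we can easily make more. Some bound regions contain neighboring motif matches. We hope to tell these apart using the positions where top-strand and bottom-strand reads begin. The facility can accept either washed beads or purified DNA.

Send purified DNA and request adapter ligation. The ends made by sonication lie on either side of the crosslink, so top-strand reads begin to its left and bottom-strand reads to its right. Washed beads would probably go into Tn5 tagmentation, which looks as though it should cut closer but actually mixes those starts across the site and can select longer molecules. Shifting reads afterward cannot undo that.

Aim for consistently short fragments, then elute, reverse crosslinks and purify. Ask the facility for end repair, A-tailing, T4 DNA ligase adapter attachment and PCR indexing. Specify dimer removal that preserves short inserts, followed by paired-end sequencing.

Only a few factors underpin this advice, so begin with a pilot. At strong, isolated motifs, calculate the background-subtracted fraction of read starts on their strand's expected side. You want nearly 1, whereas 0.5 means fully mixed.

Locate each site by averaging the two strands' modal positions. Derive a tolerance from motif distances and replicate agreement, and label neighboring matches closer together than this as unresolved.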